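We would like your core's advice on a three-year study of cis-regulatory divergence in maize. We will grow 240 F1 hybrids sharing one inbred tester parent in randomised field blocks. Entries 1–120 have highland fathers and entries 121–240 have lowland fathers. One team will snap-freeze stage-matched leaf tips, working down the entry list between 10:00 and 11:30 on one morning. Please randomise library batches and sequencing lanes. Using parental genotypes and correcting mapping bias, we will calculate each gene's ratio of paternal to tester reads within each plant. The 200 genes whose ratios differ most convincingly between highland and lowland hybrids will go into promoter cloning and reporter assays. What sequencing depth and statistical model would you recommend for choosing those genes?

Let's start with what the counts can resolve. With 20 million read pairs, a gene at 30 per million gets 600, of which perhaps 200 distinguish the alleles. That gives a sampling error near 0.14 on the natural log ratio. Add biological scatter for a total of about 0.25, and two groups of 120 give a standard error near 0.03. So you could detect small differences, including small biases.

Where might those come from? Field position is randomised, library batches will be, and mapping bias is corrected. But the harvest follows the entry list, so highland hybrids are frozen between 10:00 and 10:45 and lowland hybrids afterwards. Ancestry comes with a 45-minute offset.

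My first instinct is that the ratio protects you, since both alleles share a nucleus and a harvest time. That only cancels influences acting equally on both, though. Morning light, warming and the clock move many leaf transcripts quickly, and cis variants can alter the timing or strength of those responses.

Suppose highland and lowland alleles behave identically, while the tester allele rises more slowly. If the log ratio drifts by just 0.2 per hour, your groups differ by 0.15, nearly five standard errors, with no divergence between them. Because every plant shares that tester, the error repeats instead of averaging out. I can't say how many genes do this, but 0.5% of 12,000 would be 60 contenders for your 200 places. Deeper sequencing would strengthen them, and a time covariate would struggle because the groups never overlap.

I'm confident the harvest order is worth changing, especially as it costs almost nothing. Collect block by block in randomised highland and lowland pairs, recording each freezing time. Then sequence about 20 million read pairs per plant and fit a beta-binomial mixed model of paternal versus tester counts, with ancestry, block, batch, a smooth time term and paternal relatedness. Choose your 200 by shrunken ancestry effect among genes passing a 5% false discovery rate.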